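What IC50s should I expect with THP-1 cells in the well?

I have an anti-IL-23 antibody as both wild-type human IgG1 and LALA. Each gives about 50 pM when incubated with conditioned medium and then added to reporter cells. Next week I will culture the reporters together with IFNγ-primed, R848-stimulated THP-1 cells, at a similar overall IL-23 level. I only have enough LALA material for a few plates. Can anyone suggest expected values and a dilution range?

Best answer: Your 50 pM values arise when antibody has time to bind IL-23 before any receptor sees it. In co-culture, it must intercept fresh, locally concentrated cytokine for hours. That appears to be much harder, even at the same bulk level.

**Expect roughly 500 pM for LALA and roughly 50 pM for the wild type.** Wild-type IgG1 attaches to CD64 on the producers and catches cytokine at its source, which about cancels the added difficulty. LALA cannot attach. If you left LALA at 50 pM and predicted that anchoring would take the wild type to 5 pM, both guesses could be tenfold too low.

1. Keep your conditioned-medium values as baselines, and allow 5-20 times baseline for LALA, or 250-1,000 pM.
2. Start about 100-fold above the highest expectation. Twelve threefold dilutions from 100 nM will cover both antibodies.
3. Prime the THP-1 cells overnight with 10 ng/mL IFNγ and confirm CD64 expression.
4. Put 250,000 producers and 20,000 reporters in each well of a 96-well plate. Add antibody together with 8 µg/mL R848.
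5. Read at the peak of an antibody-free time course, probably around 16 hours.
6. Fit four-parameter curves, check both plateaus, and average log IC50s across experiments. Report each shift from baseline as well as the ratio between antibodies.

To check the cause, confirm that the Fc matters only in co-culture, ideally swapping it in both directions, and measure IL-23 transcripts for altered production. Blocking CD64 should push the wild type toward the LALA value, though that prediction is untested in co-culture.

Use my numbers for range-finding, because the evidence is narrow and the explanation is inferred. The wild type's advantage needs Fc receptors on the producers, and it could shrink if your medium contains human IgG.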